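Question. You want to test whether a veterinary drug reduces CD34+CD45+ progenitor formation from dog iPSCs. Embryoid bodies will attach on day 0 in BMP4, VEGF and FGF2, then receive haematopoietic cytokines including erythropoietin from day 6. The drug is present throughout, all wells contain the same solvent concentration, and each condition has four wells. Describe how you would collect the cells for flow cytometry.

Model answer. Solvent toxicity is the obvious concern, but matched solvent means that it cannot explain a difference between groups.

The real difficulty is that the readout is one stage of a continuing process. Where material is being replaced, groups that differ early can later look alike. Bacteria in fish-tank water, for example, shift under antibiotics but resemble controls soon after dosing ends, possibly because water exchange removes drug and bacteria.

Here the convergence would come from controls losing their progenitors, for reasons that are unknown. A late harvest would compare two nearly empty gates, and a harmful drug could pass as harmless.

Under this protocol, double-positive cells appear around days 6–7, alongside the first round cells, and can be gone by day 9. Plentiful floating cells are therefore no cue to harvest. I would confirm the window in untreated wells by daily staining on days 5–9, then plate extra wells so that four per condition can be collected on each of days 6, 7 and 8, with day 7 as the expected main comparison. As a precaution I would pool floating and gently dissociated adherent cells, and report live double-positive cells per well.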